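Ordinary culture serum contains S1P, the very lipid that sphingosine kinase 1 makes. I've been reading that this may explain why an inhibitor can need high, unselective doses: cells could go on receiving the lipid with their own enzyme blocked. Blocking production tells me little while deliveries continue.

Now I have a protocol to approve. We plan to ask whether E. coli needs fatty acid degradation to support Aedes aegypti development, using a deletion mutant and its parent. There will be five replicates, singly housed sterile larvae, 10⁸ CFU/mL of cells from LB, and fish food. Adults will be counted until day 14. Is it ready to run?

This also interrupts production without excluding an outside supply, so the interruption could pass unnoticed. My deletion is the inhibitor, and all those LB-fed cells are the serum. They probably contain metabolites that bacteria would otherwise make from the food. I'd see similar yields and wrongly write off the pathway.

It isn't ready, because this dose hides the contribution we're seeking. Serum can be depleted of lipid, but my supply is inside the bacteria, so I'll reduce their number. I'll add both strains at about 10³ CFU/mL, washed, and check that the parent still produces adults reliably. Viable counts from water and fourth instars must show normal proliferation and colonisation before I call any shortfall metabolic.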